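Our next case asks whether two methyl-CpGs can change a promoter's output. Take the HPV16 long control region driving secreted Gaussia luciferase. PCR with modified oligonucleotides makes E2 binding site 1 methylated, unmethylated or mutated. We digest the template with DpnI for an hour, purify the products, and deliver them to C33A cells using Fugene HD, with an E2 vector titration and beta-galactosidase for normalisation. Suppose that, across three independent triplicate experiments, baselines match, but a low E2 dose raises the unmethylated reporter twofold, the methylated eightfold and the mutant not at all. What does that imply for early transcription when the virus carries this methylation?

It implies that methylation at this site should boost early transcription, including that of E6 and E7, when E2 is present at low levels. The matching baselines tell us that methylation does little by itself. The unresponsive mutant tells us that activation runs through binding site 1. With that site intact, two methyl-CpGs turn a twofold response into an eightfold one, giving four times the output at the same E2 dose.

We might wonder whether a cancer line such as C33A can speak for normal keratinocytes. To mislead us about the direction, it would have to read this particular methylated site differently, and only when E2 is present, since any general oddity in its transcription is shared by all three reporters. We have no reason to expect that. C33A cells are cervical epithelial cells that support this promoter, and they carry no HPV to supply competing E2. The exact fold change may vary with cell type, but our prediction stands: methylating site 1 strengthens E2's activation of the early promoter.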